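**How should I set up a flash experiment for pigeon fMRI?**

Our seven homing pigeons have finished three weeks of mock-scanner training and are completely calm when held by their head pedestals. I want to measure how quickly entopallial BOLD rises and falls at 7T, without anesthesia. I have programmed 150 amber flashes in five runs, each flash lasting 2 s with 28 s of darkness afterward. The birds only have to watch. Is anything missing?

Pair every flash with a drink, after withholding water overnight with ethical approval. Pigeons that calm will snooze in the dark, probably flattening your curve, and dropping the affected trials may leave too little to fit.

Keep the lower jaw free and put a small well at the beak tip. During each flash, pump in about 0.2 ml, then remove it with a second pump after 1 s. Require no response, and restore free water after scanning. With a rigid pedestal, swallowing barely moves the head.

Track drinking with a piezoelectric sensor under the jaw, minus a nearby reference to cancel scanner noise. A silent trace suggests sleep or satiety. Locate the entopallium with run one, then fit a stimulus-convolved double gamma to its average from the rest. Expect a peak near 5 s.

Rewards recruit many areas, so stick to this primary visual region and report a light-plus-water response. Isolating vision requires light-only and water-only probes with an eye camera. The benefit is known only from practical experience, so check whether your responses fade when drinking does.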